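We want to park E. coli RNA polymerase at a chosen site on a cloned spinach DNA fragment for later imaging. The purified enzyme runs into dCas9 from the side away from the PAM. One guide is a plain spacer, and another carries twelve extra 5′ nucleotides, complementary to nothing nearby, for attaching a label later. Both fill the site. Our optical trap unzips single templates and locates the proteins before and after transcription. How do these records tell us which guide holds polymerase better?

Remove the unpaired extension, or measure that guide as a separate and probably weaker barrier. The reason lies in the collision. Polymerase arriving from the PAM-distal side rezips the DNA bubble and displaces the guide from its 5′ end. A dangling tail raises read-through, probably by helping the RNA start peeling from the DNA. Filling every site beforehand cannot prevent this eviction.

An extension strengthens the block when it pairs with the displaced DNA strand and bridges the bubble. Add a guide with such an inverted repeat, six or seven nucleotides long. Expect roughly a tenth of polymerases to pass it, against four tenths for a plain guide. Evidence for the tail penalty is thin and in vitro only, so measure yours.

Stall polymerase, bind dCas9, wash, chase, quench and unzip, keeping chase time and GreB constant. Then derive read-through as follows.

1. Each chamber starts with fractions carrying both proteins (B), polymerase only (A), dCas9 only (C) or neither (N). Separately measure spontaneous loss probabilities for polymerase (r) and for dCas9 with each guide (d).
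2. Retained polymerases that never resume make up U, the fraction found over 60 base pairs upstream of the target. The probability of resuming is therefore c = 1 − U/[(A + B)(1 − r)].
3. A polymerase either moves on or falls off with probability q = c(1 − r) + r.
4. The final fraction that is bare or has polymerase downstream, F, includes N + Aq + Cd + Bqd from templates that had no collision.
5. Collisions occur on Bc(1 − r)(1 − d), so read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)].

Score eviction followed by stalling as removal without read-through. Size the experiment from a pilot, allowing about 100 collisions per guide for a twenty-point difference, across several chambers. Finally, confirm that PAM-proximal read-through stays near zero, that bulk run-off agrees, and that the bridging guide removes the PAM-distal force dip in most traces.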